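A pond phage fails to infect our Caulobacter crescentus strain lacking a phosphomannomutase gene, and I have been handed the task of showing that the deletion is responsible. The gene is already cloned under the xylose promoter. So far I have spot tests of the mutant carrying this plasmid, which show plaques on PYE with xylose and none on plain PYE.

The usual comparison is induced against uninduced, but that changes the available sugar along with expression. Xylose might restore infection unaided, even if I can draw no bypass and detect no recovered polysaccharide. That is untested in this mutant, so I will plate phage dilutions on the empty-vector mutant beside the complemented mutant and wild type, with and without xylose. If the empty-vector mutant stays resistant on xylose, I can credit the gene. Partial rescue leaves the gene only the extra gain, and equal rescue means repeating with a non-sugar inducer.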